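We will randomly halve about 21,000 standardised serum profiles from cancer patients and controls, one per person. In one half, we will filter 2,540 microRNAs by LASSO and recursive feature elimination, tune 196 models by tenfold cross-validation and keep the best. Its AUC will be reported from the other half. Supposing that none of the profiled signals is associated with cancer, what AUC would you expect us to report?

Filtering 2,540 microRNAs and then choosing among 196 models gives ample opportunity to fit noise, so the winning cross-validation AUC may well exceed 0.5. That optimism would reach the reported figure only if the test samples influenced those choices. Here, all selection and tuning happen in one half, and each person contributes one profile, so chance patterns learned there have no predictive value in the other half.

The expected reported AUC is 0.50. With about 10,500 test samples and reasonably balanced classes, the standard error is roughly 0.006, so the result should usually fall between 0.49 and 0.51. The design would correctly show that there is no signal.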